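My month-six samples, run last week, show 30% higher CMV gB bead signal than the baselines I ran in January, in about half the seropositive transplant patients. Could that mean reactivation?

It could, but a 30% rise between runs months apart is more likely assay variation, and gB antibody is a poor marker of reactivation.

1. Rerun baseline and month-six samples together on one plate, in duplicate at two or three dilutions. Include some unchanged patients, since saturated signals can hide a shift affecting everyone.
2. Compare the controls shared by the original runs. A similar rise there points to drift. Coupled antigens can change at 4°C, raising or lowering signal, so if your beads have been refrigerated since January, use fresh ones for the rerun. Freeze single-use bead aliquots at minus 80°C for later runs, first checking that gB tolerates one thaw.
3. If the increase persists, check for IVIG, recent blood products or reduced immunosuppression. Total IgG or a tetanus bead helps show whether it is CMV-specific.

To establish reactivation, use quantitative CMV PCR results or stored plasma from the intervening months, since a negative now won't exclude an earlier episode. If anyone has compatible symptoms, tell the transplant team without waiting for the rerun.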